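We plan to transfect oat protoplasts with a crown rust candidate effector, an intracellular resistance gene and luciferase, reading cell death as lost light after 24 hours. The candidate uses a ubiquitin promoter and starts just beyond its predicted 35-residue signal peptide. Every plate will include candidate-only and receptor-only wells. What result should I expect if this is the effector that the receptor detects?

Most people would worry that the candidate kills cells by itself, but your candidate-only wells cover that. I am more interested in the untested assumption that your truncation changes just one property. A stretch of protein can serve several ends: the residues with which one membrane protease cuts also help it protect a partner, so mutating them removes both activities. In preventing export, you may also sacrifice stability or recognition. The light could then stay bright even with the right candidate.

In leaf assays, cutting at an unusually distant predicted site can abolish a response that four additional residues preserve, probably because the prediction goes too far. Full-length effectors can also fail. I can only suspect the same in protoplasts, so obtain the entire spliced sequence and compare starts at residues 1, 21, 26, 31 and 36 in the same vector. Look for a reproducible, receptor-dependent fall in light with any of them.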